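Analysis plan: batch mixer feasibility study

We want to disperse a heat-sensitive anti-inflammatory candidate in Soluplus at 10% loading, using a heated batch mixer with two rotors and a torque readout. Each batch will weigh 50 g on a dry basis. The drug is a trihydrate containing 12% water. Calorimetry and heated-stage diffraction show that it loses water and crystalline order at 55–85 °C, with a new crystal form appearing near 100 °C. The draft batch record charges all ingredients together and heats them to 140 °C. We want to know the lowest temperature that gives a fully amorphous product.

The order of addition will be changed before temperature is assessed. The polymer will be melted and cooled first, and the hydrate added last under strong mixing. Dehydration leaves a briefly disordered solid that dissolves more readily than a crystal. In a combined charge, that solid can recrystallize before the polymer flows well enough to take it up.

1. Confirm the dehydration range and recrystallization exotherm on the lot being processed, since preparation can change this behavior. Keep the lot fully hydrated, because anhydrous crystals act as seeds.

2. Use rheology and torque to select a plasticizer level giving roughly 1,000–10,000 Pa·s at 70 °C. Allow no credit for softening by the released water.

3. Knead 45 g of polymer and plasticizer until uniformly molten, starting at 140 °C for Soluplus with vitamin E succinate.

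4. Cool to about 70 °C. Probe the melt itself, which can be hotter than the chamber wall.

5. Weigh the hydrate as dry batch mass × drug fraction / (1 − water fraction). Here, 50 × 0.10 / 0.88 gives 5.68 g.

6. Add it directly to the melt with the rotors kneading vigorously. Sample at about one minute and at intervals thereafter, cooling samples promptly.

7. Repeat identically with 5.00 g of anhydrous drug.

The primary outcome will be the presence of crystals under polarized light, which reveals traces that diffraction and calorimetry miss. A benefit will be claimed only if the hydrate leaves fewer crystals than the anhydrous control. If crystals persist, we will strengthen the initial mixing or reduce loading before raising the temperature. Once a batch is free of crystals, we will step downward within the dehydration range as torque permits.

Support for this approach is limited to carbamazepine in one extruded matrix, so these runs must establish whether it transfers. Residual water, dissolution and storage stability will be assessed separately.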